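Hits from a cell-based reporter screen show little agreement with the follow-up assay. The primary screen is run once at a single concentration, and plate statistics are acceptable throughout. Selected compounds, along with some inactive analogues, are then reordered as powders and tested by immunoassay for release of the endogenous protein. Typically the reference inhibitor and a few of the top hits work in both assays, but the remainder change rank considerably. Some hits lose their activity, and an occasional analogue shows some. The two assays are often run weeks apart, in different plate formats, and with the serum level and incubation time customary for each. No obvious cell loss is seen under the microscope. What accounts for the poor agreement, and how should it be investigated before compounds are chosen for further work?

The likeliest explanation is that the two assays expose cells to the compounds differently, compounded by noisy primary ranks. Serum binding can greatly weaken lipophilic compounds, while incubation time and cell density also shift potency. Strong inhibitors survive these changes, but modest ones reshuffle. Hits selected from one measurement also tend to look weaker on retesting, and some "inactive" analogues will be near misses. Good plate statistics don't prevent this.

Next come reporter artefacts and real biological differences. A compound may inhibit the reporter enzyme or general expression, or affect processing and secretion that the reporter never sees. Normal-looking cells don't exclude toxicity. Finally, the powder may differ from the library stock, which can be degraded, contaminated or at the wrong concentration.

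I would take about 20 compounds, covering consistent hits, lost hits and newly active analogues, plus the reference. Run eight-point, threefold dilutions in triplicate in both assays, using the same cell batch and dilution plate, with serum and timing matched as closely as possible. Ideally, measure released protein and reporter from the same wells. Include both original stocks and powders, add an ATP viability plate, and repeat on another day.

If the original stock fails to repeat under the screening conditions, the hit was probably noise. If it works and the powder doesn't, check both by LC-MS. If matching conditions restores agreement, vary serum and time separately to find which matters. For compounds active only in the reporter, test a constitutive reporter and the purified enzyme. For those active only in the immunoassay, add compound to the protein standard to exclude interference. Endogenous mRNA by qPCR then helps separate transcriptional effects from later ones.

Choose series with reproducible curves against the endogenous protein in relevant serum, ideally at least tenfold below toxic concentrations. If the reporter still predicts poorly, plot its signal against release from your titrations, since a reporter that senses release only indirectly, such as through feedback on transcription, may need a strong block to respond. If it registers partial inhibition, use it as a coarse filter and take more hits into the immunoassay. If it stays flat, a looser cutoff is unlikely to help, so screen on release directly if modest inhibitors matter to you.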